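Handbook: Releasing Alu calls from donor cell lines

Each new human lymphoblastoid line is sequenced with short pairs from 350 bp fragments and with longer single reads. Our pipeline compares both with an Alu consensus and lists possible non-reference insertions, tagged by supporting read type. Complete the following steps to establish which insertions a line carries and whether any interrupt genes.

1. Mask 7SLRNA features plus 200 bp each way for every call. Their Alu-like reads can masquerade as gene disruptions, and Alu-only filters miss them because their class is srpRNA.
2. For pair-only evidence, also mask one measured fragment length around reference Alus. Odd-sized fragments cause false calls that tight padding lets through.
3. Let uniquely placed long split reads override step 2, since fragment length does not affect them.
4. Histogram the distances from calls to each feature type. Both pads are rules of thumb, so enlarge them if a peak spills over.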